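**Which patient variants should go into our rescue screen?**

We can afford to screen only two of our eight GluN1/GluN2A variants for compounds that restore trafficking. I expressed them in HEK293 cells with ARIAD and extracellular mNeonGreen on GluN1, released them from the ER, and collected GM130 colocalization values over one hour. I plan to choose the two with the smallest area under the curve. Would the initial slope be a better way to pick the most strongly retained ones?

Choose them by surface staining 60 minutes after release. Wild-type GluN1/GluN2A can be delivered by then with no measurable Golgi buildup, so ranking by either slope or area may just rank noise.

Repeat the experiment with and without 1 µM ligand. Fix, leave the membranes unpermeabilized, and label with anti-mNeonGreen and a secondary in another channel. Calculate (surface signal − background) / native mNeonGreen for each whole cell, and express it relative to released wild type. As a rough guide, a moderate defect costs about a third of the signal, while a severe one leaves around a tenth or less. Unreleased cells should be essentially blank.

Favor variants that also have low steady-state surface expression. Faster internalization can lower the signal too, so run an antibody-uptake assay if that is plausible for your finalists.

Reports on the Golgi behavior are mixed, so inspect your own wild-type curve. GluN1/GluN3A should become enriched there at 30 minutes, which makes it a useful check that your imaging can detect a rise.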